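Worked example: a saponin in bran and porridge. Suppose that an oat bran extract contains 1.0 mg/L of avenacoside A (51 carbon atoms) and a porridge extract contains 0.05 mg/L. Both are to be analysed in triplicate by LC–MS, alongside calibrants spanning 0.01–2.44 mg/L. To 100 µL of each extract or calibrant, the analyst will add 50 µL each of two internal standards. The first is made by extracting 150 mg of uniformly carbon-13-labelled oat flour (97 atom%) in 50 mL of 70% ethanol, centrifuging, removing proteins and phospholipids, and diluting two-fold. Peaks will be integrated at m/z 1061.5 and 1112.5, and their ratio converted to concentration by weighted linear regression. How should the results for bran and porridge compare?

Let's ask what each channel counts. The signal at m/z 1061.5 is deprotonated avenacoside A, and 1112.5 is the same ion with all 51 carbons labelled. At 97 atom%, the fully labelled fraction is 0.97 to the power 51, or about 21%, with the rest mostly a few mass units lower. We lose internal standard signal, but every sample and calibrant receives the same spike, so that factor is absorbed into the calibration slope.

Now suppose the porridge contained no avenacoside A. Would our oat-derived standard supply a peak anyway? To matter, it would have to add an appreciable share of the porridge's 5 ng per aliquot. The chance of a uniformly labelled molecule containing only carbon-12 is 0.03 to the power 51, effectively zero. Contamination with ordinary flour is a separate possibility, but nothing suggests it, and it would appear as a calibration intercept. A blank containing both internal standards checks this, including any contribution from the second.

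Could something else give or hide the signal? Bran may suppress ionisation more than porridge or solvent, but the carbon-13 standard co-elutes and is suppressed equally, so the ratio holds. If the mobile phase contains formate, the native adduct at 1107.5 has an isotope peak five units higher, overlapping our standard. That peak is only roughly 0.3% of the adduct's main peak, so it could cause slight curvature at the top of the range, shared by the calibrants, but little change in this comparison.

We should therefore recover about 1.0 mg/L for bran and 0.05 mg/L for porridge, with the bran peak ratio about twenty times higher. Both lie within the calibrated range, with porridge five times above the lowest calibrant and probably a little less precise. The two-fold dilution from adding the standards applies equally to the calibrants, so we need no further correction.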